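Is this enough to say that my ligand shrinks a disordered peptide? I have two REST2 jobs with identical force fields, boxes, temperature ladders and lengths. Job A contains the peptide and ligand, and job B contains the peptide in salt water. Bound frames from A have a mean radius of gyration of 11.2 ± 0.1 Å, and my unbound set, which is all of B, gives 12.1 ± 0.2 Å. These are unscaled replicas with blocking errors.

Subtracting unbound from bound is the usual approach, and it can mislead when both sets come from one ligand-containing run. The unbound leftovers may then be more expanded than the free peptide, imitating compaction.

Your unbound set comes from job B, which is matched and contains no ligand, so that problem is absent. Go ahead and subtract: 11.2 − 12.1 = −0.9 Å, with an error of √(0.1² + 0.2²) ≈ 0.2 Å. The difference is well beyond its error, so within this force field, the bound peptide is more compact.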